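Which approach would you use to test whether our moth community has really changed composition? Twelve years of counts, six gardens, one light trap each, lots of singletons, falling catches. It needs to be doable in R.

I'd fit negative binomial models to the species counts using manyglm() in mvabund. These cope with sparse counts and can separate a change in composition from a general decline, whereas Bray-Curtis on raw counts changes simply because catches fall.

- Make one row per garden per year, giving 72 rows, using the same part of the season throughout. Standardise names, merge species that weren't always separated, and check for changes of bulb or trap.

- Model species present in at least five to ten rows. Singletons say almost nothing about trends, but keep them in the total catch.

- Fit counts ~ garden + year + offset(log(total_catch)), with year numeric, and compare it with the model without year. The offset makes this a test of relative abundance. Check the residuals with plot().

- Use anova() with at least 999 resamples. Gardens share each year's weather, so resample whole years together by supplying your own bootID matrix. Successive years are also correlated, so treat a marginal p-value cautiously.

- Add p.uni = "adjusted" to see which species contribute, and plot their shares over time, since one crashing dominant raises everyone else's share.

Then refit with log trap nights as the offset to describe absolute trends. If only that version shows a year effect, you have fewer moths without clear evidence of a different mix.

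For a simpler alternative, use avgdist() in vegan to average Bray-Curtis distances over repeated subsamples of equal size, then adonis2() with garden and year, testing by = "margin". Restrict permutations to within gardens, shifting years as a series and identically across gardens. Twelve years allows very few such shifts, so rely mainly on effect size and an ordination showing whether all six gardens move the same way. This is the better choice if you want the rare species included.

If your interest is richness, compare it at equal coverage in iNEXT, because smaller catches miss more species even when none has gone. If you also report species lost and gained, and effort was constant, randomly split each garden's annual catch in two and use turnover between halves as the chance baseline for comparing those same halves across years. This misses weather effects on trapping, so it may understate noise.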